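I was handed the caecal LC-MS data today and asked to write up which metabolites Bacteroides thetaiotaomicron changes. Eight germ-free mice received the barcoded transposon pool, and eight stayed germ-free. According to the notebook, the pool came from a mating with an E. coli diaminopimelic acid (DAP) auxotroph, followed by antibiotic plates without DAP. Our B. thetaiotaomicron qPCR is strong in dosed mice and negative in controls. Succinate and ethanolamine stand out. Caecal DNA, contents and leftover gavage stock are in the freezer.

I don't yet know that these mice carried one species. The donor probably resists the antibiotic, and withholding DAP need not kill it. I have no good figure for how often it persists, but E. coli that can grow in germ-free mice commonly reaches 10⁹ cells per gram. Our qPCR and controls would look the same either way.

I'll spread the gavage stock on plates with and without DAP and incubate them in air. Colonies only with DAP would suggest donor, and colonies without it an escapee or another contaminant.

Whatever grows, the mice matter most. I'll send the caecal DNA for shotgun profiling with germ-free samples, extraction blanks and a donor spike, then confirm any hit by donor-specific markers and culture. Each load will be the genome-size-corrected share of bacterial reads times the flow cytometry count per gram.

If I see only Bacteroides, I'll write "monocolonised" and give the detection limit. If donor appears, I'll report a mixed exposure with both loads and ask for a pure wild-type repeat, especially as E. coli metabolises both of our leading hits.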